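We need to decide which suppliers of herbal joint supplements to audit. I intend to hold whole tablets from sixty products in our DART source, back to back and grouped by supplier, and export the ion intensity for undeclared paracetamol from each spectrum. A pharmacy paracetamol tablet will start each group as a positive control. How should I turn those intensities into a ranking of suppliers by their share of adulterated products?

Your bare control tablet comes immediately before the unknowns. An exposed tablet can crack and leave carryover comparable to its own signal, so your ranking could blame suppliers for your own paracetamol.

Enclose every tablet, controls included, in a fresh paper cone, which prevents visible heat damage and contamination. Fold a 7 cm, 80 g/m² filter disc in half twice, seat the tablet in the tip, clamp it shut and align the tip with the gas axis. Acquire for 30 s in positive mode at 300 °C, with a 350 V grid, 3 L/min helium and a 3 cm source-to-inlet gap.

Run empty cones before and after each tablet, and inspect tablet and interface. After any carryover, residue or scorching, clean up and repeat, trying lower heat first.

Flag products whose paracetamol ion follows a clean blank. Cones can cost up to about two-thirds of the signal-to-noise, so use LC-MS/MS for suspect negatives as well as to confirm the flags. Then rank suppliers by confirmed products divided by products tested, and audit from the top.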